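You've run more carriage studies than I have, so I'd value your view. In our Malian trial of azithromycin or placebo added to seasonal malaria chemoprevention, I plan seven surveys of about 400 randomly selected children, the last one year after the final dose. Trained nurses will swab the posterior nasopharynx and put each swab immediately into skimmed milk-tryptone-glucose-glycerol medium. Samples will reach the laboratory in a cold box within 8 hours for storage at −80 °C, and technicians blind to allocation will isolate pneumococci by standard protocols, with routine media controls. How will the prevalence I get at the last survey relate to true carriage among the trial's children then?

The estimate depends on whether a pneumococcus in the nasopharynx survives each step and grows into a recognisable colony. The first possible loss is in collection and storage. Cotton can inhibit pneumococci, but the usual flocked nylon or Dacron swabs do not. The organism readily autolyses, and glucose could support growth and acidification in a warm vial, but eight hours in a cold box allows little of either. Milk proteins and glycerol protect the cells during freezing, and recovery from this medium at −80 °C remains good for years. Because carriage is scored as present or absent, even losing half the viable cells would change the result only for children already near the detection limit.

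A second possibility is that something suppresses growth on the plate. Azithromycin persists in tissue and could inhibit susceptible organisms soon after dosing, but its half-life is roughly three days, so none of consequence remains after a year. The same holds for the trial's sulfadoxine-pyrimethamine. Gentamicin in standard selective blood agar suppresses competing flora at a concentration that pneumococci tolerate, and the media controls would expose a poor batch.

Finally, one swab and one cultured aliquot will miss some sparse carriage, and routine identification can overlook occasional atypical isolates. Young Malian children commonly carry pneumococci at high density, so these losses should be modest and similar in both arms. Missing a second strain in a child does not affect overall prevalence.

The last survey should therefore give a good estimate of true carriage among the trial's children at that time, probably a few percentage points low because culture is imperfectly sensitive. With 400 randomly selected children and prevalence around 50 to 70%, the 95% sampling margin is roughly five percentage points overall, or seven per arm. The handling needs no change.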